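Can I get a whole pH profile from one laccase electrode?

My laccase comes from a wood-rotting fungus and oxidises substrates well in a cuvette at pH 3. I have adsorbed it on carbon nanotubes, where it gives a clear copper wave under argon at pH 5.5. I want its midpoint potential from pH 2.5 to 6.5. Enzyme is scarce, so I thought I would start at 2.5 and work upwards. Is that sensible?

Best answer: People usually choose the range from solution assays and carry one film through it, but those assays say little about survival on carbon. Acid that is harmless in a cuvette can permanently inactivate an adsorbed protein. Your first buffer could spoil every later point.

Collect your essential data at pH 5.5 first. Then descend by about half a unit at a time, using a fresh film for each value and small electrodes to save enzyme. Scan each film at 5.5, at the test pH, and at 5.5 again. Divide the final baseline-subtracted peak area by the initial one. Compare that fraction with a control put through identical buffer changes, all at 5.5.

Keep pH values where the wave stays clear and recovery matches the control. If a wave collapses, take no midpoint from its remains, and retire any film that fails to recover.

The probable cause of such losses is a change of structure on the surface. The evidence is limited and some proteins are unaffected, so measure the limit for your laccase on these nanotubes.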